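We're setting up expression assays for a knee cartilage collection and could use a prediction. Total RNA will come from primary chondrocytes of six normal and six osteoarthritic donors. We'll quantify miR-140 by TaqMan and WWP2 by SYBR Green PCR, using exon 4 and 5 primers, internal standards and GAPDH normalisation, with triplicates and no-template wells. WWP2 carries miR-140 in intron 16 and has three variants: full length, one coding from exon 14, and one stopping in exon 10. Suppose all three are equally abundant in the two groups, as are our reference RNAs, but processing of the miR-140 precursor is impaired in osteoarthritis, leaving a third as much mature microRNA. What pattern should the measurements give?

The two assays read different products of the same gene, so it helps to trace each separately. Primers in exons 4 and 5 detect the full-length WWP2 transcript and the variant stopping in exon 10, but miss the one coding from exon 14. That could hide a change in the downstream variant, which spans the miR-140 intron. However, you have stipulated that all three are unchanged, so the subset you detect is unchanged too.

One might also wonder whether impaired processing would alter the host message, since the hairpin is cut from the same primary transcript. Cropping an intronic hairpin is generally compatible with normal splicing, and your assumption of equal transcript abundance already excludes any net effect here.

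The remaining concern is that accumulated precursor could register in the TaqMan assay and mask the loss of mature microRNA. Standard TaqMan microRNA assays depend on the mature 3′ end and discriminate strongly against precursors, typically by roughly a hundredfold or more. Precursor would have to greatly outnumber the mature form to fill the gap, which is unlikely when the mature form is as abundant as miR-140 is in chondrocytes and a third of it remains.

You should therefore see miR-140 in the osteoarthritic samples at about one third of normal, corresponding to a normalised threshold cycle roughly 1.6 cycles later, with WWP2 at an osteoarthritic-to-normal ratio of about one. That pattern would fit your processing defect. In real samples it would not prove one, because a selective fall in the downstream variant or faster microRNA turnover could look the same. Assays for that variant and for primary and precursor miR-140 would help distinguish those explanations.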